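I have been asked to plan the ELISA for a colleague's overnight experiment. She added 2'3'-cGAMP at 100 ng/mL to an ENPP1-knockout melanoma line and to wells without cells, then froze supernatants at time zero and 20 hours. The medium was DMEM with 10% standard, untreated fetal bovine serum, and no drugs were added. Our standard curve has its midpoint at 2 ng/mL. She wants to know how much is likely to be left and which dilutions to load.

The knockout removes the cells' ENPP1, but I also need to account for the serum. If she had used charcoal-stripped FBS, I would be wary of predicting heavy loss. That serum can lack cGAMP-hydrolyzing activity, so most of the dose could survive and lightly diluted samples would overshoot the curve.

Her serum was untreated, however. Ordinary FBS carries active soluble ENPP1, and nothing in these wells inhibited it. The usual expectation holds, and much of the cGAMP should be gone by 20 hours, with or without cells.

I will dilute the time-zero samples 1:50, since 100 divided by 2 is 50. I do not know the exact rate of loss in her serum, so I will load the overnight samples neat, at 1:5 and at 1:25, and use whichever readings fall on the curve. Recovery is the final concentration divided by the starting one. Cell-dependent loss is one minus the ratio of recovery with cells to recovery without them, although I will only report that if enough remains to measure reliably.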